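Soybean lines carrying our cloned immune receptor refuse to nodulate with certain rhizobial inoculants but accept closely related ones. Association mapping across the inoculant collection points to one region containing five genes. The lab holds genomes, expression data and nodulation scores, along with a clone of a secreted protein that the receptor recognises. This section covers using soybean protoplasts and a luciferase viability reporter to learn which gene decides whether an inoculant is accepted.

1. Locate the gene for the recognised protein, the trigger, and compare its sequence and expression across inoculants. If accepted strains express an intact copy, the mapped region may encode a suppressor. A trigger shared by all strains gives no mapping signal.

2. Clone the trigger and both the accepted and rejected strains' alleles of every candidate differing in protein or expression. Even one substitution can matter.

3. Confirm that receptor plus trigger kills soybean protoplasts, since another plant may lack signalling partners. Lower the receptor DNA if it kills unaided.

4. Put all the following wells in the first screen, fixing the trigger dose and replacing omitted components with a neutral construct.
   - Receptor alone sets the baseline, B.
   - Receptor with trigger sets the death reference, D.
   - Receptor with each allele tests recognition.
   - Receptor with trigger and each allele gives S. These wells matter most, because a suppressor looks inert unless there is death to prevent.
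   - Matching wells without receptor reveal toxicity and general luciferase effects.

5. Calculate rescue as (S − D)/(B − D) within each protoplast preparation, because preparations vary. Zero means no protection and one means full protection. Partial rescue counts.

6. Compare alleles. Suppression explains acceptance if only the accepted strain's allele rescues and neither shifts the baseline. Receptor-dependent death with only the rejected strain's allele indicates ordinary recognition. Binding or phosphorylation cannot decide this, since unrecognised variants can show both.

7. Check that the tested alleles predict nodulation across the collection, listing other variants as untested. Record the cultivar, because a suppressor of one receptor can trigger another.

Support for this design comes from overexpression and genetic association in a fungal disease. It does not establish that mutualists behave alike, so let the recognition and rescue wells test both explanations.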